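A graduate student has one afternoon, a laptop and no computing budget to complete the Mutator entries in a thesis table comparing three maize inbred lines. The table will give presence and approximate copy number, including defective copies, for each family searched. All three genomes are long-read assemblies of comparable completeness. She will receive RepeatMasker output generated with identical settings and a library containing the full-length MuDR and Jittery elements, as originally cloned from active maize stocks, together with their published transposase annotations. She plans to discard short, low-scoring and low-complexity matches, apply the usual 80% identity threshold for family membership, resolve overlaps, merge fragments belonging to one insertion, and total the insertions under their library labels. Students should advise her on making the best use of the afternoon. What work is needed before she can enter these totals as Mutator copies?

A RepeatMasker hit means that a stretch of DNA resembles a library sequence, so its label is only as trustworthy as that sequence. An automatically assembled library can contain a misclassified element, or a passenger fragment that collects thousands of unrelated hits. Here the references are cloned elements from active stocks, with annotated transposases, and both belong to the Mutator superfamily. Rebuilding that classification with domain searches or trees would tell her nothing new.

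Could other DNA still collect these labels? Plants have ordinary genes descended from Mutator transposases, including the FAR1 and MUSTANG groups. Their kinship is distant and seen mainly at the protein level, so they are very unlikely to give substantial matches at 80% nucleotide identity. Simple repeats and chance similarities are removed by her other filters.

Real copies could also be missed or counted twice. Many defective elements have lost their transposase, but a nucleotide search with full-length references can still find what remains. Indeed, requiring an intact transposase would discard copies she intends to count. Some Mu elements share little with MuDR beyond terminal inverted repeats of roughly 200 bases, which are long enough to survive the customary 80-base cutoff. Their two ends, like the pieces of an interrupted element, belong to one insertion and fall under her planned merging step. Occasional ambiguous joins are tolerable in an approximate count.

More distant Mutator families will go undetected, but the table reports only the families searched, so it makes no claim about them. Finally, differences among lines could arise if one assembly had collapsed or omitted more repeats. Comparably complete long-read assemblies, searched with identical settings, make that an unlikely source of large differences.

She can therefore be confident that no additional validation is needed for this table. She should spend the afternoon filtering, resolving overlaps, merging and counting as planned, then enter the totals as approximate Mutator copy numbers under MuDR and Jittery.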